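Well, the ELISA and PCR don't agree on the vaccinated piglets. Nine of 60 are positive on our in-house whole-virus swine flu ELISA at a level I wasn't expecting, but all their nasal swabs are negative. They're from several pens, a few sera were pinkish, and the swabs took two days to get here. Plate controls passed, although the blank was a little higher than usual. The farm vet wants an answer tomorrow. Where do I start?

Start with the piglets' ages and vaccination dates, because these results needn't conflict. Antibody persists, while nasal shedding usually lasts only about a week.

- Vaccine or maternal antibody is likeliest, since a whole-virus ELISA detects both. Check whether the nine share litters or vaccination dates, and whether their sows were vaccinated or exposed.
- They may have had an infection that cleared before swabbing. If the vaccine lacks nucleoprotein, a commercial NP ELISA helps identify this, provided maternal antibody has waned. Otherwise, use haemagglutination inhibition against vaccine and local strains.
- Haemolysis or background may have inflated readings, although a slightly raised blank wouldn't explain nine strong positives. Today, rerun the nine and several negatives with fresh buffers and mock-antigen wells, noting which sera are pink.
- Transport could have cost you weak PCR positives, but two days chilled in transport medium is usually fine. Check arrival temperature and the internal control.

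Tomorrow, tell the vet that you found no evidence of shedding at sampling, but cannot yet exclude earlier infection. Ask for pen oral fluids now, fresh swabs from any coughing or feverish pigs, and repeat sera from the nine plus penmates in two to three weeks. Falling titres favour maternal antibody, while a fourfold rise without recent vaccination points to infection.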